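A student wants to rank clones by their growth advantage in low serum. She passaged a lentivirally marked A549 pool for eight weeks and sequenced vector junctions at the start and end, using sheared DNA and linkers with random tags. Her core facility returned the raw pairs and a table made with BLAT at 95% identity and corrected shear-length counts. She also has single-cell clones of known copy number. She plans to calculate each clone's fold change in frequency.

**1. Could the true winner be absent from her ranking?**

Yes. If its flank differs from the reference, nearly all its reads can fail the identity filter together, inflating the remaining frequencies. She should realign with BWA-MEM without that cutoff, requiring three exact genomic bases at the junction, 60 aligned bases, and high mapping quality in repeats. Ambiguous hits belong in a separate report.

**2. Which counts should enter the fold change?**

She should divide each site's distinct tags by the total across sites, then divide the final fraction by the starting one. An expanding clone runs out of new shear lengths, so even corrected length counts compress its advantage. Raw read fractions provide a cross-check, subject to PCR bias.

**3. How can she tell that the ranking is trustworthy?**

Evidence for these biases comes from one cell line, so she needs her own controls. A clone with k copies should give k major sites near 1/k, and dilutions of a single-copy clone should return their known fractions. Both timepoints must then use identical settings.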